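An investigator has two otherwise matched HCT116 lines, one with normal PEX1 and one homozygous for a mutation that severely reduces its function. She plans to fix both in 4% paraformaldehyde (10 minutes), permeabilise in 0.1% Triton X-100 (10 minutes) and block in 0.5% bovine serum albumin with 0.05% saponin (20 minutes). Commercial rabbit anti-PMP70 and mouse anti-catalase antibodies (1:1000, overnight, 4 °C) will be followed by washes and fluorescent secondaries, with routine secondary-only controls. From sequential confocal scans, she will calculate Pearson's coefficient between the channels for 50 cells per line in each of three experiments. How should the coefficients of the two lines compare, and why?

Follow a newly made catalase molecule. In normal cells, PEX5 delivers it into a peroxisome, and PEX1 helps recycle that receptor. In the mutant, recycling falters and catalase, with its weak targeting signal, stays in the cytosol. PMP70 reaches the membrane independently, so it still marks the largely empty peroxisomes.

Could catalase move or escape before imaging? Paraformaldehyde stops transport and crosslinks it in place within minutes, before any detergent arrives. Triton then opens both plasma and peroxisomal membranes, letting antibodies reach either pool. Some cytosolic catalase may wash away overnight, but that would dim the diffuse signal without concentrating it in peroxisomes.

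Off-target PMP70 staining would escape the secondary-only controls. However, it would have to rival the bright puncta of this abundant marker to erase the contrast, which is unlikely, and modest background should be similar in matched lines.

She should find a clearly higher Pearson's coefficient in the normal line, as a rough estimate 0.6–0.9, because both signals peak in the same puncta. The mutant should score much lower, perhaps 0.1–0.4, because failed import leaves catalase diffuse while PMP70 stays punctate. It need not reach zero, since both signals occupy the cytoplasm and some import may persist.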